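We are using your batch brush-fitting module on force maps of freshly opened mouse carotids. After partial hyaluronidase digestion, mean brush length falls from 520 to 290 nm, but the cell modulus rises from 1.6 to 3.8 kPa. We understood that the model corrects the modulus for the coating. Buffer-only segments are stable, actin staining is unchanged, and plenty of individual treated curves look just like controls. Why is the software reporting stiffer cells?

Most likely you are averaging covered and newly bare sites, which explains the control-like curves. Bare cells often stiffen with depth, and the model reads this as a short brush on a stiff cell.

Plot log high-force modulus against log length for hundreds of curves, including those without a modulus plateau. If two clusters appear, classify them with a two-component Gaussian mixture. Long and soft means covered, while short and stiff means no detectable brush. Digestion should move curves between clusters while their centres stay similar.

For covered sites, keep length and the high-force modulus. For bare sites, discard the brush parameters and fit Hertz near contact. Report covered fraction, covered-site length and each class's modulus per animal.

Also map the labels, which should form patches. Cell-sized patches at tens of kPa may be exposed matrix, so exclude them if CD31 is absent. Steadily climbing moduli may reflect nuclei or elastic lamina, so limit fitted cell indentation to roughly 10 to 20% of cell height.

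Controls can also read too soft if their glycocalyx is still compressing. Move the fitting window towards higher forces on covered sites until the modulus plateaus, recording to greater force if necessary, then recalculate length. If no plateau appears, report an apparent modulus at matched force and treat brush length as comparative.

Real stiffening remains possible despite unchanged actin, and a rise within each class would support it. Next time, map the same cells before and after digestion, and compare distributions within each animal.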